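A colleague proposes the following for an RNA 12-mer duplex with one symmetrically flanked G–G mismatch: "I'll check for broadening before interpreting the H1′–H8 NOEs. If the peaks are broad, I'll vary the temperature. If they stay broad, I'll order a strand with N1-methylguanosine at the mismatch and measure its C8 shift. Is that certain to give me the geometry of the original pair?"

Go ahead in that order, and add a comparison of the imino spectra with and without the methyl. The analogue is the first thing to try for persistent broadening, but it is no guarantee, because the methyl could itself impose syn. The comparison is what connects its geometry to your original RNA.

Your initial check is essential. In short duplexes at pH 5.4, this kind of mismatch can give broadened aromatic and NOESY peaks along with two upfield iminos. The probable explanation is a Hoogsteen pair alternating between syn–anti and anti–syn, which would weaken the syn NOE and leave one imino bonded and the other exposed to solvent. Taking the spectra at face value could give you the wrong pair.

1. Collect imino and aromatic spectra of the unmodified RNA at several temperatures, all well below melting.
2. Run a short-mixing NOESY where H8 is sharpest. If the broad peaks sharpen or split and reveal an H1′–H8 NOE clearly stronger than those of the Watson–Crick guanines, exchange was hiding a syn base.
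3. If the lines stay broad, leave the geometry unassigned and substitute N1-methylguanosine for one of the two mismatched guanines.
4. Prepare both duplexes in 15 mM sodium phosphate, 25 mM NaCl and 0.1 mM EDTA at pH 5.4. Expect the methylated guanine to show the downfield C8 shift of a syn base.
5. Overlay their imino spectra at 10°C. The methylated residue's imino will be missing simply because the methyl replaces that proton, so judge by the other peaks.

Throughout, restrain no imino as bonded just because you can see it. Let the overlay decide what you report. If changes are widespread, keep the analogue's geometry out of your native model. If the remaining peaks barely move, take that as support for trapping an existing state and proceed with a Hoogsteen model.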